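# Calibrating printed elastomer beams for cell force measurements

## Can I use a dry calibration or a calculated stiffness?

Slender, etched IP-PDMS beams clamped at both ends measure about six times less stiff in liquid than in air. A dry calibration therefore gives cell forces about six times higher than a wet one. Once the beams are immersed, warming to 37°C or soaking for two days in medium changes little.

Models err the other way. With a dry modulus E of about 6 MPa, expect the bending formula k = 192EI/L³ (second moment of area I, length L) to fall roughly eightfold below the wet stiffness. Nonlinear finite elements at 1 nN fall about threefold below.

## Why do the values differ?

The mechanism is not established. Printing shrinkage may put the beam under tension that immersion partly relaxes. Alternatively, water may soften the polymer or surface forces may inflate dry readings, with errors in modulus or width explaining the model gap.

## How do I turn deflection into force?

A workable method is to calibrate by atomic force microscopy in liquid, along the direction cells pull.

1. Print beams at the substrate edge and process them like those used with cells, for example etching for 60 seconds in 0.57 M tetrabutylammonium fluoride in DMSO. Mount the substrate at 90° so that the probe pushes them sideways.
2. Choose a calibrated tipless cantilever whose stiffness, k_c, is within threefold of the beam's. About 0.005 N/m suits wet beams near 0.002 N/m.
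3. Slowly record force against piezo travel on rigid substrate and at midspan, starting with a 1.2–2 nN setpoint and 3–8 µm of travel.
4. Divide the rigid slope by the beam slope to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt, such as 10°. Repeat in 37°C medium over your experiment's duration.
5. For a deflection δ at midspan, use F = kδ. For a cell pulling at a fraction ξ of the length, bending theory gives F = kδ/[64ξ³(1 − ξ)³], with δ measured there.

## Will this hold for my beams?

This behavior is known for etched beams about 70 µm long, 0.7 µm wide and 2.3 µm tall, loaded sideways up to 2 nN, or under 1 µm of wet deflection. It is not established for other dimensions, other resins or larger loads. Cells often deflect these beams 2–3 µm, where stretching may stiffen them.

To check, measure the same few beams in air and then medium, recalibrating the cantilever in each and reaching 3–4 µm of wet deflection. If the stiffnesses differ, use the wet one. If they agree, dry calibration needs no correction. Use F = kδ if the wet curve is straight, and otherwise read force from the curve.

If you cannot measure in liquid and your beams are similar, divide the dry stiffness by six and report the forces as provisional.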